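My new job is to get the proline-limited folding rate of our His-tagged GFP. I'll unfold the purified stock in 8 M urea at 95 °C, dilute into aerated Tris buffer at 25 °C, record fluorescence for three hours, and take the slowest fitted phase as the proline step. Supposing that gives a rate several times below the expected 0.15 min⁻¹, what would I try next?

The phase gets its identity from a rule, and nothing in the experiment tests the rule. An error in something imposed passes straight into the number estimated, however handsome the curve. I remember this from voltage-sensitive dyes: calculate the calibration voltages with overstated sodium and chloride permeabilities, and the dye seems too sensitive, although the calibration is perfectly smooth.

What I'm imposing is that every gain in fluorescence means folding. But purified GFP probably contains immature molecules that refold and only then oxidise their chromophores. Nobody has to reduce the sample for this phase to appear, and it typically makes up 10–20% of recovery at around 0.02 min⁻¹. My rule would pick it out and understate the proline rate about eightfold.

So I'd measure maturation independently, on this very construct. I'd repeat the denaturation with 5 mM dithionite, dilute into the same aerated buffer without it, and fit one exponential. Then I'd fit the ordinary trace with three, leaving the rates free. If the slowest agrees with reoxidation within uncertainty, I'll call it maturation, leave its amplitude out of the folding fractions, and take the middle phase as the proline step.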